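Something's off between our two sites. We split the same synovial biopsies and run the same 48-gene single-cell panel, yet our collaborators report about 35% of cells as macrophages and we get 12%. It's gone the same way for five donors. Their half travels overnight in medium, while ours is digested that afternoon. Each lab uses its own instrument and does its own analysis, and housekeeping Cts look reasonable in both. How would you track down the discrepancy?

My best bet is that the overnight journey changes which cells are recovered. Losing fibroblasts or lymphocytes would raise the macrophage share, and stored tissue may release cells differently. Analysis differences come a close second and cost nothing to check, so I'd work in this order.

1. Swap raw Ct files and run both through one script. If the gap closes, agree on quality filters, marker rules and the denominator. Calling macrophages on CD68 alone can inflate the count because fibroblasts also express it. Compare failed and unclassified wells too, since good housekeeping Cts in retained cells say nothing about those discarded.

2. Compare any existing flow data. If the CD45-positive, CD14-positive fraction already differs under matched gates, the problem precedes PCR. Check that your scatter and viability gates aren't excluding large, autofluorescent macrophages.

3. Separate shipping from site. For two or three donors, digest one portion fresh, hold one overnight under shipping conditions and send a third with a temperature logger. Allocate several fragments to each, because synovium is patchy. If your held portion approaches 35%, storage explains it. Count viable cells of each type per milligram to distinguish better macrophage release from loss of other cells.

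4. If your held portion stays near 12%, compare digestion. Gentle digestion releases leukocytes while leaving fibroblasts behind, whereas harsh digestion can damage macrophages. Match the enzyme lot, concentration, time, agitation and strainer.

5. If flow agrees but qPCR doesn't, exchange preamplified cDNA from the same cells. Discordant calls point to assays or instrument thresholds, so set detection limits using a shared dilution series. Concordant calls send you back to lysis and preamplification.

Neither figure is necessarily the true one. CD68 and CD163 staining of undigested sections gives a rough independent reference. If handling can't be matched, cryopreserve intact fragments in CryoStor CS10 at collection and process them at one site. Meanwhile, compare donors only within each site.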